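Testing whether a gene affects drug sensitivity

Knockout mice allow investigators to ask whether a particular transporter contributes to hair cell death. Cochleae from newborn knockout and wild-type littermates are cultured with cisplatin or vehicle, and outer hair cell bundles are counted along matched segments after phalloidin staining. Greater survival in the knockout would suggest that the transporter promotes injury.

Confirm that each bundle has a cell body before comparing genotypes. Cisplatin leaves some bundles bodiless, on the order of several percent, and these inflate survival. The rate in a mutant is unknown, so remnants could mimic slight resistance. Surface counts are more defensible with gentamicin, which leaves fewer.

Co-stain all cultures for myosin VIIa, step through each confocal stack, and score as intact only bundles with their own labeled body. Within each genotype and region, divide the mean intact count after cisplatin by that after vehicle and multiply by 100.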